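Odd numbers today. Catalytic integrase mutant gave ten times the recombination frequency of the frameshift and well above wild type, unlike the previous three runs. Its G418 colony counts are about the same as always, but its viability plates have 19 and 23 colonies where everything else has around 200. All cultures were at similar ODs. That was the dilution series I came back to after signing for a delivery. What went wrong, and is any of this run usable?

You most likely made one extra tenfold dilution, or plated from the next tube along, after the interruption. Counts of 19 and 23 are a tenth of what the OD predicts, and dividing a normal G418 count by them produces exactly your tenfold jump. The duplicates agree because they came from the same series. A real loss of viability should have lowered the G418 count too.

The other strains are usable, provided the controls behaved as usual. Keep the mutant's raw counts, but exclude its frequency and note the suspected dilution error. Don't multiply the viability by ten and report it, although that estimate does agree with your previous three runs.

If you still have the original suspension in the fridge, make a fresh series and replate on both media, with wild type alongside to control for storage. About 200 colonies at the intended dilution would confirm the slip. Otherwise, include the mutant with wild type and the frameshift in your next run. Moving each tube back a row as you finish with it makes it easy to find your place after an interruption.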